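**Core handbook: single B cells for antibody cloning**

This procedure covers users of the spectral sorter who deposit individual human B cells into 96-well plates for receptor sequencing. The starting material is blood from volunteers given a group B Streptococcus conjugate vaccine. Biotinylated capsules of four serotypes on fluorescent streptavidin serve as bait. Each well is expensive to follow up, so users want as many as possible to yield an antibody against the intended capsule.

1. Give each serotype a unique fluorochrome pair, and leave one pair vacant to show background.
2. Complete viability, Fc-block and surface staining, then wash. Dump markers remove monocytes, which also take up these baits.
3. **Pre-block with unlabelled anti-Siglec-9 at 10 µg/mL.** Capsular sialic acid appears to bind Siglecs on some B cells, whatever antibody they make. The bait really is attached, so spectral unmixing, decoys and dual labelling cannot reject them, and they waste wells. A provisional incubation is 15–20 minutes on ice, without washing.
4. Add baits at roughly 2.5 µg/mL for 30 minutes on ice, then wash. Keep a bait-free tube to help place gates.
5. **Sort cells bearing exactly one assigned pair.** Extra colours suggest binding to a feature the capsules share. Collect those cells separately if wanted, because some may make broadly reactive antibodies.
6. Before the first sort, compare blocked and unblocked aliquots, since the block has had little validation. Multi-serotype staining should diminish while single-serotype populations hold steady.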